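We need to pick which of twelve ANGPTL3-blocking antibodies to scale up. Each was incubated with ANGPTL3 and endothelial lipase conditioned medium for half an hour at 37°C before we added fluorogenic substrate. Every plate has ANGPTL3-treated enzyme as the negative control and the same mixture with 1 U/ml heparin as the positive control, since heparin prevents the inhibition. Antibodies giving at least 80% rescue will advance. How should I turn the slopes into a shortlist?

The usual approach is to scale each well between the negative and positive controls, but your positive control probably sits well below full rescue. While heparin blocks ANGPTL3, it can also make soluble endothelial lipase decay faster. After half an hour, expect those wells to have only about 60% of the activity of untreated enzyme. Mediocre antibodies could then pass your cutoff, and good ones could score above 100%.

Use heparin-free enzyme without ANGPTL3, incubated equally long, as the ceiling. Rerun the plates if they lack it. With blank-subtracted slopes, calculate:

Rescue (%) = 100 × (A − I) / (E − I).

Here A is enzyme with ANGPTL3 and antibody, I is enzyme with ANGPTL3, and E is enzyme alone. Apply your 80% threshold to these values. The order within a plate will stay the same, but the number passing may shrink.

Judge the heparin control separately against enzyme incubated with heparin alone. The destabilization has not been widely replicated, so compare that baseline with E to see how much it matters on your plates.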